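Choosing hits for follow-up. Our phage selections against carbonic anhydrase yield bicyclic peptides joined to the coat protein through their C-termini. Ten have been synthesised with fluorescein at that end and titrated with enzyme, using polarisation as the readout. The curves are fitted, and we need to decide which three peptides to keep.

1. Mark weak hits as unresolved. A terminus that tolerated phage may not tolerate fluorescein, which can make a nanomolar binder look micromolar.
2. Before dropping any, order them unlabelled and, if affordable, N-terminally labelled. Disagreement between label positions well beyond replicate scatter suggests dye interference.
3. Measure every contender unlabelled, by surface plasmon resonance or tracer competition. How often dyes mislead is unknown, so each needs its own check.
4. Keep the three with the best unlabelled affinities, because those values describe the peptides themselves.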